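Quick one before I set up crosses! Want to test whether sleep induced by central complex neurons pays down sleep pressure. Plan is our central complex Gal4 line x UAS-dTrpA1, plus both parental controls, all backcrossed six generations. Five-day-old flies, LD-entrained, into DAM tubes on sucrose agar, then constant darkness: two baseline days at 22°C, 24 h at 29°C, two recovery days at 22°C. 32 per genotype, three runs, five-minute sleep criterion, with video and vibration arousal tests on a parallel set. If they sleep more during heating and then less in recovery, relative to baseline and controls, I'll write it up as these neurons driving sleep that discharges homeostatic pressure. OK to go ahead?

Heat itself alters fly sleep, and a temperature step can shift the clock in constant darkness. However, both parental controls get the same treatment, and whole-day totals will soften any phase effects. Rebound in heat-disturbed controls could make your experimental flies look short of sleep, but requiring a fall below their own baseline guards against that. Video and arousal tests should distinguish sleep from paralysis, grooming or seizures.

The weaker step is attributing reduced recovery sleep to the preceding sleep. Must the two changes even come from the same cells? A central complex label tells us where a driver is known to express, and such lines commonly include ventral nerve cord neurons as well. Those would also be activated for 24 hours. If they leave the fly sleeping less afterwards, their aftereffect would follow brain-induced sleep and look just like discharged pressure. Parental controls activate neither population, and video cannot tell which is responsible. Whether this happens with your line is unknown, but it would overturn the conclusion.

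Before making that claim, run the driver with and without tsh-Gal80, with corresponding controls, to subtract the cord. Image a reporter in brain and cord to check that the subtraction works and spares your target. Then test its effect on heating and recovery separately. If induction stays as strong and the drop disappears, report sleep promotion without homeostatic discharge. If both remain, your interpretation stays viable, although still unproven.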